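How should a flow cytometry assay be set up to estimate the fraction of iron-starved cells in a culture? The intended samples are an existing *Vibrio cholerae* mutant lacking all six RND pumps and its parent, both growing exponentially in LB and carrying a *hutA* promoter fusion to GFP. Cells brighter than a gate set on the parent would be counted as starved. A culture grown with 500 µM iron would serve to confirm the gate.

In this mutant and medium, *hutA* is raised by CpxR, the regulator of the Cpx envelope stress response, while the Fur targets *irgA*, *tonB1* and *vibF* show no clear change. Bright cells therefore cannot be counted as starved on this reporter alone, however many events you collect.

The iron control will not expose the error. Iron at 500 µM turns off Cpx in this strain, so fluorescence would be expected to drop whether Fur or Cpx had raised it. Deleting *vibF* also turns Cpx off, since the activation requires vibriobactin synthesis. If retained vibriobactin pulls iron out of respiratory proteins, that would account for both effects.

Set up the assay as follows.

1. Run separate *irgA*, *tonB1* and *vibF* reporters alongside *hutA* in mutant and parent, or measure those transcripts in the same cultures. Add *cpxP* to track Cpx. Keep medium, growth phase and cytometer settings matched. This panel is the most important change.
2. Expose a portion of each culture to dipyridyl, starting with about 130 µM for one hour. Confirm that every Fur reporter shifts upward, since an unresponsive fusion would also look flat in the mutant.
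3. Run any elevated reporter in four backgrounds: parent, mutant, parent without *cpxR* and mutant without *cpxR*. A shift that vanishes with the deletion depends on Cpx. For *hutA*, expect the deletion to remove the mutant's excess and leave the parental baseline unchanged.
4. Compare the distributions across reporters. If several Fur targets shift upward together in the untreated mutant, investigate iron limitation. If the others move only with chelator and the *hutA* shift needs *cpxR*, report that shift as Cpx-dependent expression.

In the latter case, remove *hutA* from the starvation assay and set your gates using the other Fur reporters and their chelator-treated controls.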